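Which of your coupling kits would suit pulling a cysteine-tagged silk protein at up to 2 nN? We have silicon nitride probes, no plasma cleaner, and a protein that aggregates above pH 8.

Choose an aminosilane and NHS-PEG kit with a spacer of about 3 to 5 kDa, ideally ending in iodoacetamide rather than maleimide. I can't confirm a particular product name. Both couple cysteine below pH 8, but fresh maleimide adducts may break short of 2 nN. They strengthen when their ring hydrolyses, which stretching promotes, but a covalent tether broken on its first pull gets little chance. Avoid gold-thiol and affinity kits such as biotin or Ni-NTA, which tend to fail below your target.

You don't need plasma. Use UV-ozone for 20 to 30 minutes, or piranha solution if your lab is trained and equipped for it. With neither, buy amine-functionalised probes.

Treat cleaned probes with 2% aminosilane in ethanol for 30 minutes, rinse, and cure at 80 °C for 30 minutes. Apply freshly dissolved linker at a few millimolar in HEPES at pH 7.5 for 30 to 60 minutes. Rinse, then immediately add protein at about 0.1 to 0.5 mg/mL with 1 mM EDTA, for two hours in the dark at pH 7.5 for iodoacetamide, or an hour at pH 6.8 to 7.2 for maleimide. Reduce, desalt and spin the protein just beforehand, since reducing agents compete and aggregates give multiple tethers. With maleimide, try pre-stretching below the rupture force, since alkaline ring opening would risk aggregation.

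The protein's other end needs an equally strong attachment, as adsorption will rarely hold to 2 nN. Even strong covalent tethers begin breaking around that force, so check your ceiling in a pilot run, pull at 1 µm/s or faster and prepare several spare probes.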